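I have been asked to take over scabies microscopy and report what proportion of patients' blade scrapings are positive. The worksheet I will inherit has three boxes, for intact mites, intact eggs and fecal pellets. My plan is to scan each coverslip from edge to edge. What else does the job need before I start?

I need somewhere to record pieces. Something like a third of scrapings with scabies material show mite or shell fragments but no intact mite or egg. Without pellets, my worksheet makes them negative, however carefully I scan.

I'll define both fragment types and count them as positive in separate columns, though that may not improve on what our readers already do. Once consecutive slides give 30 to 50 routine positives, a colleague will reread them all blind, negatives included. If two of us agree on fragments in routine negatives, the columns stay.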